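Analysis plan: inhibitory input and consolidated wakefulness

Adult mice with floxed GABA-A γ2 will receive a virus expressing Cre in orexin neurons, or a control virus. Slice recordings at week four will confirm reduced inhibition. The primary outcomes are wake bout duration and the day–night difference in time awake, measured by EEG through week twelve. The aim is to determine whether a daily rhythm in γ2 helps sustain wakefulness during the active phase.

Interpretation will depend first on survival. Adult γ2 deletion can produce apparently clean disinhibition at four weeks and cell death by eight to twelve. Losing orexin neurons itself fragments wakefulness, so EEG alone cannot establish a signaling mechanism. Degeneration has limited support, from a different nucleus, and will be assessed directly.

Reserved animals will provide cleaved caspase-3 staining and reporter-independent neuron counts at weeks four, eight and twelve. Cre-injected wild types will control for vector toxicity. We will compare the onset of EEG changes with the onset of degeneration. Outcomes measured after cell loss begins will be reported as potentially reflecting a lesion, however healthy the patched survivors appear.

The rhythm hypothesis will be tested in an additional group carrying both the floxed gene and a Cre-activated constitutive copy. Injection will occur in adulthood to avoid developmental compensation. This comparison will be considered valid only if γ2 protein is near normal and constant at four times of day, inhibitory currents persist without a day–night difference, and neurons survive through week twelve.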